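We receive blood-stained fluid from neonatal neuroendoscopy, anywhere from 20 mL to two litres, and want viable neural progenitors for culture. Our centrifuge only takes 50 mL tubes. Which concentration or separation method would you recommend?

Ask for the first syringe of bloody CSF, drawn before irrigation, and culture it alone. It tends to give cultures much richer in CD133-positive progenitors than lavage does, so pooling probably lowers purity. This is only known for preterm infants with severe haemorrhage, so compare your own fractions at passage 3.

Spin at 370 g for 10 minutes and plate on Matrigel in neural medium with EGF and FGF2 at 20 ng/mL each, changing it at 24 to 48 hours. Keep any tissue fragments, since they may carry progenitors, and dissociate them with Accutase.

For a separate lavage backup, decant and refill the same tubes, with the waiting fluid at 4°C. Two litres is five runs with eight positions.

Red-cell removal is optional. If needed, add ten volumes of ammonium chloride lysis buffer for five minutes and wash. For very bloody samples, use Ficoll instead (400 g, 30 minutes, room temperature, brake off) and collect the interface. Culture some of the bottom fraction initially, because progenitor clumps can sink. Reserve CD133 sorting for after expansion, when purity matters more than yield.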